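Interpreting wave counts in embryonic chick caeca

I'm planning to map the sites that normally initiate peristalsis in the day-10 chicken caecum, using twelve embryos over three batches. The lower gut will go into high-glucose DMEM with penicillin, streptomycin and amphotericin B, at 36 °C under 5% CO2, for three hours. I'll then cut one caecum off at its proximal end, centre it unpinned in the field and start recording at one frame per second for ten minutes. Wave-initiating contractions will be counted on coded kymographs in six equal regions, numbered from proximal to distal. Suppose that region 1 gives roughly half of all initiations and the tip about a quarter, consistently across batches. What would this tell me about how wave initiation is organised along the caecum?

I'm comparing six regions as though only position differs, but region 1 alone has a fresh wound. The three-hour incubation comes before the cut, so it provides no recovery from it. Injury can depolarise and excite nearby smooth muscle, and a cut end can become a pacemaker once uncoupled from its neighbours. Waves that previously entered from the gut may also be replaced by ones starting at the edge.

Could that be large enough? An even share is about 17%, so region 1 has a threefold excess. One edge firing every minute or two could plausibly supply that in a ten-minute recording, and its waves could pre-empt other sites. Every batch gets the same cut, so consistency wouldn't reassure me.

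I would conclude that the freshly severed caecum initiates mostly at its cut end, quite likely because of the cut, without calling that the normal dominant site. The uninjured tip is a more credible natural origin, though its quarter share is distorted too. To map normal initiation, I'd film caeca still attached to the gut, scoring incoming waves separately, then cut at different levels and record immediately and after recovery. A hotspot that follows the cut would identify the artefact.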